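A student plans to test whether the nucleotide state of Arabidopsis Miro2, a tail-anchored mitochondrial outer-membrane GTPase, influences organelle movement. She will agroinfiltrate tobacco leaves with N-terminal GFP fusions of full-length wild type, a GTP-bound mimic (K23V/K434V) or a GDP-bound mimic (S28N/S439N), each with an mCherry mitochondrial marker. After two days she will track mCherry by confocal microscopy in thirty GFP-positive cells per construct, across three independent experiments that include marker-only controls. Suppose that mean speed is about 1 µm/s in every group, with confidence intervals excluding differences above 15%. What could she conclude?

A negative result is informative only if the proteins are present and the measurement is precise. Here she selects GFP-positive cells, repeats the experiment three times and obtains narrow confidence intervals. The marker-only control also shows that extra wild-type Miro2 does not itself appreciably alter speed.

Could the mutants appear inactive because they never reach mitochondria? That would require the substitutions to disrupt targeting, but Miro2 is targeted by its C-terminal membrane anchor and flanking residues. The mutations lie in the two GTPase domains, and the N-terminal GFP leaves the tail free. Both mutants should therefore localise normally, which she can see from GFP around the mCherry signal in the same cells.

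She can conclude that expressing wild-type, GTP-mimicking or GDP-mimicking Miro2 does not change mean mitochondrial speed by more than about 15% in tobacco leaf cells. Under these conditions, there is no evidence that Miro2's nucleotide state controls how fast mitochondria move.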